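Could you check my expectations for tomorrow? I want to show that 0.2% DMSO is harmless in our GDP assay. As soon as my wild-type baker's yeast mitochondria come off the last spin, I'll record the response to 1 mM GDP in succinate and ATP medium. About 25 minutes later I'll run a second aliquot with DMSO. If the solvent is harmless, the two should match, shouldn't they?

Your only control is the preparation's very first trace. Expect GDP to roughly double respiration there and add only about a quarter in the next, even if DMSO does nothing. Reversing the order would just make DMSO look stimulatory.

Run that untreated trace in a clean, inhibitor-free chamber and report it by itself. Repeat DMSO-free traces about 20 minutes apart until two successive responses agree, logging times since isolation. Then alternate runs with and without DMSO, finishing without it to confirm that the response held. Judge the solvent from those stable runs alone.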